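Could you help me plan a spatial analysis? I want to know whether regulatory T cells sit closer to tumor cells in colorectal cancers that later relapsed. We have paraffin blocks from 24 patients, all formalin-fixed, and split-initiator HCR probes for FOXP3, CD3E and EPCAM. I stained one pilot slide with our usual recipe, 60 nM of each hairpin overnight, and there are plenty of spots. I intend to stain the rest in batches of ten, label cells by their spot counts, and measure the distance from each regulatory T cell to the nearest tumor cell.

Tune the hairpin concentration before staining the cohort, because every distance depends on the cell labels. Overnight amplification at 60 nM can create nonspecific spots, probably through hairpins sticking or polymerizing without an initiator. Ordinary T cells could then pass as FOXP3-positive and distort your distances. A shorter incubation would dim real spots in this autofluorescent material, so try 6 nM overnight.

1. Stain adjacent sections at 6, 20 and 60 nM, pairing each with a no-probe control. Add a section without hairpins to show autofluorescence alone.
2. Measure the false counts in the controls, and adopt the lowest concentration that still detects known positive cells for all three markers. The advantage of 6 nM comes from one laboratory's report and has no measured size, so let this pilot decide.
3. Calculate stock volume as final concentration × final volume ÷ stock concentration. Ten slides at 6 nM need 2 µL of each of your six 3 µM hairpins and 988 µL of amplification buffer.
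4. After probe hybridization and washing, equilibrate the sections in amplification buffer. Heat the hairpins separately at 95 °C for 90 seconds, and cool them in darkness at room temperature for 30 minutes.
5. Mix them into the buffer, apply 100 µL per slide, coverslip, and leave for 12 to 16 hours in darkness at room temperature.
6. Wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20. Stain nuclei, quench autofluorescence and mount.
7. Exclude cells that glow in a dye-free channel. Count spots within expanded nuclear outlines, set thresholds at the upper tail of each marker's distribution, and inspect the calls. CD3E and EPCAM should rarely coincide, and regulatory T cells should look like lymphocytes.

Then compute the distances, summarize them per patient, and compare the relapse groups.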